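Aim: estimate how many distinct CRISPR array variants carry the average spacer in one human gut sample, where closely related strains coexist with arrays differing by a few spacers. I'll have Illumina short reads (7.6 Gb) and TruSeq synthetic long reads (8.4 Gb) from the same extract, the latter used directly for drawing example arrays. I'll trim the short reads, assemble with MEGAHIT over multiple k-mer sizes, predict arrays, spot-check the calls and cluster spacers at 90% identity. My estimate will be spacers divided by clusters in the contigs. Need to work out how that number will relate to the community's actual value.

MEGAHIT merges shared sequence into common graph paths, removes weak alternatives and breaks contigs at unresolved branches. Spacers shared by several strains therefore usually appear once. Since the strains here differ by only a few spacers, this erases the very redundancy being measured. Five variants sharing most spacers could become one array plus fragments.

The ratio will sit near 1 and underestimate the true value. Multiple k-mer sizes and spot-checks won't restore the variants.

Instead, call arrays directly from the long reads, keep those with both flanks, collapse identical spacer orders, and average the number of distinct variants per spacer cluster. Rare variants will still be missed, so check saturation by subsampling.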